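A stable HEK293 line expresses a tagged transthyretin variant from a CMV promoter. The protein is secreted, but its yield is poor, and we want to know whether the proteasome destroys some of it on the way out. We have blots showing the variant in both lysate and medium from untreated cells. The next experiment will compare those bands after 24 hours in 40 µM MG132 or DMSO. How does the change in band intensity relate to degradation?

Measure the transgene's mRNA in every condition you blot, because the band depends on supply as well as removal.

Let m be mRNA abundance, and let t, d and s be the rate constants for translation, degradation and secretion. Protein is made at t × m and removed at (d + s) × P, so at steady state P = t × m / (d + s). If t and s hold constant, and primes mark treated cells:

P′/P = (m′/m) × (d + s)/(d′ + s).

Expecting accumulation assumes that m′ equals m, but CMV does not guarantee this. Long, high-dose MG132 can lower the transcript. Suppose degradation accounts for a fifth of removal. Blocking it gains only 1.25-fold, so if mRNA falls to a quarter, protein drops about threefold. Secretion, s × P, drops with it. The procedure follows from this.

1. Pilot 1–10 µM for 2–8 hours against matched DMSO. Choose the mildest treatment that accumulates polyubiquitin while preserving viability and transgene mRNA. Improve detection before extending exposure.
2. Obtain m′/m by RT-qPCR as 2^(−ΔΔCt). Use DNase and controls without reverse transcriptase, since construct DNA amplifies, and confirm stable reference genes at equal RNA input.
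3. Quantify lysate, medium and insoluble pellet to distinguish loss from redistribution.
4. Compare fold changes. If protein and mRNA both fall, degradation remains undecided, so measure turnover with a short chase.
5. Test an unrelated reporter in the same vector. A fall in its mRNA suggests a promoter-level or global effect. Before blaming NF-κB, examine IκBα and nuclear p65, since its mRNA does not report activity.
6. Repeat with epoxomicin. Slower protein loss with both inhibitors in viable cells supports proteasomal degradation.

Evidence for the reversal is narrow, its mechanism is unknown, and toxicity may contribute. MG132 raises CMV expression in some systems, so treat these steps as precautions and measure the direction yourself.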